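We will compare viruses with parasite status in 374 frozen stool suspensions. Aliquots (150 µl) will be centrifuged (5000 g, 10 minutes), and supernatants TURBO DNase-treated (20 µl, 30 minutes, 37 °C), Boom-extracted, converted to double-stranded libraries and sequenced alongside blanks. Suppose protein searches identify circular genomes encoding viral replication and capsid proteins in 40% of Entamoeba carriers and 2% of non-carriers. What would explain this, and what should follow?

My first question is whether these could be viral relics in Entamoeba chromosomes. Cysts and nuclei should pellet well within ten minutes at 5000 g, while virions of around 20 nm stay suspended. Freezing will release some parasite DNA, though, so I need to know whether the DNase could be overwhelmed.

At the usual 2 units per µl, I have 40 units, nominally enough for roughly 100 µg of DNA in thirty minutes. A few tens of milligrams of stool might contain 10–20 µg, mostly in bacteria that have already been pelleted. Even 100,000 parasites would add only tens of nanograms. With perhaps a microgram left in solution, I could lose 90% of the enzyme's activity to inhibitors and still have about tenfold excess. Some protected fragments may survive, but they should bring host flanks and the far more abundant ribosomal DNA with them. Tandem insertions can assemble as false circles, yet repeatedly getting complete circles with both genes that way seems unlikely.

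Could shared exposure explain the association? If, for illustration, 100 donors were carriers, I would have 40 positives among them against about five among the other 274. Poor sanitation would have to be extraordinarily tightly linked to both virus and parasite to produce that twentyfold difference. Another gut organism would likewise have to track Entamoeba very closely. Meanwhile, the 2% could easily reflect missed light infections, and I wouldn't expect every amoeba population to be infected.

I would therefore read this as encapsidated viruses, probably small circular single-stranded DNA viruses, that infect Entamoeba. I would check their absence from blanks, confirm circularity by outward-facing PCR, and compare viral and species-specific parasite loads by qPCR, allowing for other parasites and donor origin. Related relics in Entamoeba genomes would support the host assignment, and showing replication inside amoebae would establish it.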